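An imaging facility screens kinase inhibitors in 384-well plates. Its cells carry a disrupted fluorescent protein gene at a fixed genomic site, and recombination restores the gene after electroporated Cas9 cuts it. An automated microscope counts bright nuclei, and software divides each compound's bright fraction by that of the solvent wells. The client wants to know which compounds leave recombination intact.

**Where do bright nuclei come from?** They come from repair of Cas9 breaks and from background arising without Cas9. A compound that lowers the first while raising the second can look inactive.

**Which wells reveal this?** Plate every compound and solvent on Cas9-free reporter cells, with matching concentration and incubation. Solvent wells alone cannot show what a compound adds.

**What follows if those wells brighten appreciably?** Suspend that compound's classification. Reassay it using non-replicating plasmids cut beforehand, with uncut counterparts under each treatment to control for expression, remembering that plasmids only approximate chromosomal breaks.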